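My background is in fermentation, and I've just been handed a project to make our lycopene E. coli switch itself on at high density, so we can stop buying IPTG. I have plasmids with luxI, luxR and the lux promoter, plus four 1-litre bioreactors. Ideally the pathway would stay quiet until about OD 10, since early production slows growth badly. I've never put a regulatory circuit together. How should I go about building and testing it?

I'd build the switch with a fluorescent reporter first, tune its timing, then connect the lycopene genes. Expect early firing, since native lux circuits usually trigger well below OD 10.

- Start with a receiver carrying constitutive luxR and lux-driven GFP on a low-copy plasmid compatible with your pathway. Try both a medium and a very weak ribosome binding site (such as B0033) on luxR. Less LuxR should mean less leak and a higher signal threshold, both useful here, though too little will cut output. Titrate 3-oxo-C6-HSL from 0.1 nM to 1 µM and keep the quieter version that still turns on fully.
- Add luxI under a range of weak constitutive promoters and ribosome binding sites, making 12 to 24 variants. Slower signal production means later switching. Avoid lux-driven luxI initially, because feedback amplifies leak.
- Screen in deep-well plates, keeping variants that switch late or stay dark but still respond to added signal.
- Run three candidates and a receiver-only control in your reactors, measuring OD and GFP hourly. Hold pH near 6.8, since the signal degrades in alkaline medium.
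- Put the crt genes under the best switch and compare growth and acetone-extracted lycopene with your IPTG process. If you currently use T7, replace that promoter too.

Keep seed cultures dilute and wash the inoculum so carried-over signal doesn't trigger production. Screen with your production carbon source, and plate at harvest to spot white nonproducers.

If everything fires early, add a degradation tag to LuxI or weaken luxR further. Failing that, a phosphate-starvation promoter such as phoA lets you set the switching density through the medium recipe.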